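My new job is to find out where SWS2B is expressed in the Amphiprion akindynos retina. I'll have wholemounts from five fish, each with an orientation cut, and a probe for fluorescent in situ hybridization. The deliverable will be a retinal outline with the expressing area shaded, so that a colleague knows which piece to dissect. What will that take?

My first thought is whether I need extra retinas left unhybridized. I would if anyone wanted cones per square millimetre, since counts of hybridized cells generally come out low in this fish. But a shaded outline needs only a location.

Shape alone couldn't give me that anyway. SWS2B occurs in just some single cones, and morphology won't tell me which ones. The label is the right thing to map.

So I'll image each entire wholemount, trace its edge and mark where the positive cells lie, plotting them one by one if they are very sparse. Then I'll align the outlines by their orientation cuts, mirroring left and right eyes as necessary. I expect a small temporal patch, but I'll search everywhere.

Having five animals helps. One retina could have a weakly labelled stretch, whereas a patch that keeps appearing in the same place is more likely to be real. That agreement wouldn't validate absolute densities, and I won't be claiming any.

I'll hybridize all five and shade the area where the signal recurs.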